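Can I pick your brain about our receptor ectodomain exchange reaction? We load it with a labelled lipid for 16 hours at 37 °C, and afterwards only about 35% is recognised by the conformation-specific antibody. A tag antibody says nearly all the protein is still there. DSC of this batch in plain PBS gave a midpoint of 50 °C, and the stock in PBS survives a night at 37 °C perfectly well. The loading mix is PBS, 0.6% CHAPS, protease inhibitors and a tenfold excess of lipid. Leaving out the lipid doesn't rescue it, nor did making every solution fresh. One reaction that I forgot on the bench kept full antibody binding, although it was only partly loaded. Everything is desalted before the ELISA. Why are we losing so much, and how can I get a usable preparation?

CHAPS is probably lowering the ectodomain's melting temperature enough to unfold it at 37 °C. At 0.6% it's around or above its CMC and can bind exposed hydrophobic surfaces, and your 50 °C midpoint only applies to plain PBS. Unfolded protein would keep its tag, and desalting needn't refold it.

Your bench reaction points to the fix, so try 20 to 25 °C for 24, 48 and 72 hours, measuring both loading and conformational binding. If loading stays low, try more lipid, or 0.1 to 0.3% CHAPS, provided the lipid stays dispersed. Before trying 28 to 30 °C, repeat the DSC in loading mix, and stay 10 to 12 °C below that midpoint.

CHAPS doesn't destabilise every protein, so confirm by comparing PBS, PBS with CHAPS, and PBS with inhibitors overnight at 37 °C, which also tests the less likely inhibitor cocktail. If CHAPS proves unusable, deliver the lipid from liposomes or cyclodextrin, then recover folded monomer by SEC.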